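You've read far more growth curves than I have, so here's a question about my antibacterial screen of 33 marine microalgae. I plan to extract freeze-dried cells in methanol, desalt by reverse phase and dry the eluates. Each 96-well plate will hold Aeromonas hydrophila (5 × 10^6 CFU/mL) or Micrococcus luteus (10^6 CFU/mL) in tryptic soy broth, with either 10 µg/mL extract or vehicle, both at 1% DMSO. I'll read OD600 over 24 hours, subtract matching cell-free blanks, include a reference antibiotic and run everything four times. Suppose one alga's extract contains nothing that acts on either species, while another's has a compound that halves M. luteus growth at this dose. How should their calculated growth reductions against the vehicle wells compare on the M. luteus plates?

Let me start with the calculation. Growth reduction is 100 × (1 − extract growth/vehicle growth), using blank-corrected OD600 at the same time point, or the same measure of the curve for both. Your matching cell-free blanks take care of absorbance from algal pigments, so what remains should track bacterial growth.

I do pause over the DMSO, since the vehicle wells are the denominator. Could it shift the answer? Bacteria generally tolerate 1% well, and it is at the same concentration in the extract wells. It would have to suppress growth enough to leave little signal, or strongly alter the compound's action, and neither is likely at that level. Suppose it trimmed M. luteus from an OD of 1.0 to 0.9. The inactive extract would also give 0.9, and the one that halves growth would give 0.45. The solvent effect cancels in the ratio, so I'm comfortable with that baseline.

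Across your four runs, the inactive extract's curves should lie on top of the vehicle curves, with ordinary scatter giving small positive or negative reductions, while the active extract's curves should sit clearly below them. On the M. luteus plates, expect about 0% growth reduction for the first alga and about 50% for the second.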